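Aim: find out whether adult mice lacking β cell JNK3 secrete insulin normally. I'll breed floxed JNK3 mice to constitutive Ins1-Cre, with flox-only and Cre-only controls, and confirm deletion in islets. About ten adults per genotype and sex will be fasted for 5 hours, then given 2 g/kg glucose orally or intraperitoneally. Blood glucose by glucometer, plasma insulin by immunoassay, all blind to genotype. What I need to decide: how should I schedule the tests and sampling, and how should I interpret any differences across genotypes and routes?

Suppose we reach the wrong answer with clean controls. One route is developmental: JNK3 is lost before birth, so poor secretion could reflect altered β cell number or maturation. That would matter if we claimed an ongoing adult requirement. But we are asking whether adults lacking it secrete normally, and a defect of either origin answers that.

We could also miss a brief insulin peak, or mistake different glucose exposures for an incretin defect. Both are realistic, since intraperitoneal dosing usually gives higher glucose and less early insulin. Early paired samples and genotype comparisons within each route largely handle them.

So we can go ahead, testing each mouse by both routes at roughly 10–16 weeks, one to two weeks apart, in counterbalanced order after the same morning fast. We measure glucose at 0, 5, 15, 30, 60, 90 and 120 minutes, and insulin at 0, 5, 15 and 30, using roughly 20 µl tail samples from awake, habituated mice.

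Lower insulin despite equal or higher glucose, against both controls, indicates impaired secretion. A deficit by both routes suggests a general β cell problem, while a mainly oral deficit, supported by a genotype-by-route interaction, suggests impaired incretin amplification, which we can test in islets. High glucose with high insulin suggests insulin resistance, and a change shared by Cre-only mice implicates the driver. No difference means secretion is normal under these challenges. We would need inducible deletion only to assign a defect specifically to adulthood.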